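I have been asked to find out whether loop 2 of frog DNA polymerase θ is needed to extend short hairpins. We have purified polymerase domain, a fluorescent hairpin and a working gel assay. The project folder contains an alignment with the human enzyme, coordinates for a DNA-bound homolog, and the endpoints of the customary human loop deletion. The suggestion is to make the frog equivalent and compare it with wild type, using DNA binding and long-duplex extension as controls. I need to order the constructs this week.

What would a dead mutant tell me? Only that something between those endpoints matters. An annotated loop can include ordered hinge residues that position the substrate, and the customary loop 2 boundaries take in a primer-contacting arginine. Losing that one side chain could make the whole loop look essential.

The proposed controls would not catch this. An enzyme can bind DNA normally while holding the primer badly for catalysis. It might also extend a long duplex, because one missing contact may matter mainly on a difficult substrate. I need constructs that separate hinge from body, and I should order them together.

1. I will map both endpoints onto the DNA-bound homolog, mark nearby residues touching DNA, and find their frog counterparts.
2. My main deletion will remove only the disordered, variable interior, keeping every marked residue.
3. I will pair the customary deletion with an add-back that restores only the boundary arginine. If the alignment leaves no clear suspect, I will shorten the deletion from each end separately.
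4. I will change each suspect residue to alanine in the otherwise intact enzyme.
5. I will titrate every protein, including wild type, over about a thousandfold range at fixed substrate and time, recording how much enzyme gives equal extension. A single generous dose could hide large differences.

If the interior deletion and add-back work while the alanine mutant is impaired, I will assign the defect to the hinge and call the body dispensable in this assay. If deletions that spare the hinges still impair a folded enzyme, the body probably contributes. I would then mutate its conserved residues in combination, since they may cover for one another.

Either answer will apply to this frog enzyme on this hairpin. A claim about lesion bypass or end joining in cells would need the same comparison in that assay.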